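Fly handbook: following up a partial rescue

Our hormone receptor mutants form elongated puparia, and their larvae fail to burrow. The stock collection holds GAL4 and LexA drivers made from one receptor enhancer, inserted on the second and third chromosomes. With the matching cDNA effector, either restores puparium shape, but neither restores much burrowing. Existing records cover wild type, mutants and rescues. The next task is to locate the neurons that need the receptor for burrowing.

Both drivers contain the same piece of the gene under study, and neither has been scored alone. Such a fragment can itself block a behavior, concealing its rescue while shape recovers. The frequency of this is unknown, so check before screening new neurons.

1. Assay burrowing in receptor-normal larvae carrying each driver without an effector, at rescue copy number, beside matched noncarriers. Normal puparia cannot vouch for behavior.

2. If both burrow badly, test another enhancer in the same vector and site. This helps separate fragment effects from vector effects.

3. Plot rescues beside driver-only larvae, because a harmful driver makes weak rescue uninterpretable.

4. Select a sparse, unrelated driver, confirming overlap and normal burrowing. This reaches the candidates without the fragment.

5. Repeat rescue and knockdown using only that driver and the same effectors. Full rescue and a matching knockdown defect implicate its cells, so check which express the receptor.

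6. Keep any interfering fragment out of burrowing experiments involving intersection or subtraction, because they inherit its effect.

7. If the original drivers are harmless, examine coverage, timing, dose, isoform and background, which are then likelier causes.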